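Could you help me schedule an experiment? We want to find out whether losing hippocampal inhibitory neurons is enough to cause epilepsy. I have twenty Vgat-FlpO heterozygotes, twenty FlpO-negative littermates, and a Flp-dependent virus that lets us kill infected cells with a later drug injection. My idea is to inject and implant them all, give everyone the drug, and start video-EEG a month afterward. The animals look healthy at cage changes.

Draw your main controls from the heterozygotes. Perhaps half may seize after surgery without ablation, despite looking healthy, so negative littermates could make the line's susceptibility look like your effect. Evidence for that figure is thin, so measure your own background. Operate identically, allow two weeks of recovery, and record at least one continuous baseline week. Then randomize heterozygotes to drug or vehicle, recording through dosing and for four more weeks. Waiting a month would miss the clearest effect. Each week, subtract the vehicle group's mean change in seizure frequency from the drug group's. If mice seized beforehand, claim at most that ablation worsened epilepsy.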